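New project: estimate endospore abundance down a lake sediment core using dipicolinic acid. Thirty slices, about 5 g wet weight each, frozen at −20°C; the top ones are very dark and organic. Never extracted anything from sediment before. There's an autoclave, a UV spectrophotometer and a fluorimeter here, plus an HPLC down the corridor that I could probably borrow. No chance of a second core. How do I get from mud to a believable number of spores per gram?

I'd release the DPA by autoclaving, separate it by HPLC and detect it by terbium fluorescence, with spiked samples to correct for losses. Humic material swamps direct UV readings and quenches fluorescence in crude extracts. Work out the method on spare surface mud from the same lake, or similar mud, before thawing the core.

- Thaw each slice once, cold, then mix it and refreeze it in 0.5 g portions. Dry one at 105°C for water content, and keep half the slice in reserve.
- Autoclave duplicate portions in 5 ml of 0.2 M sodium acetate, about pH 5.5, at 121°C for 30 minutes. Cool, spin and filter at 0.2 µm. Re-extract a few pellets to check completeness.
- Extract unheated portions from several depths to measure free DPA, and subtract it if significant.
- Use a C18 column with an acidic mobile phase, adding terbium in acetate buffer after the column to give roughly 50 µM at pH 5.5. Excite near 275 nm and read at 545 nm. Without a fluorescence detector or second pump, collect the DPA fraction and add the reagent in your fluorimeter. Fichtel and colleagues' work on tidal flat sediments is a good source for column conditions.
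- Run standards from about 10 nM to 2 µM, plus full procedural blanks. Spike a portion of each slice with DPA before autoclaving, and test recovery of counted Bacillus spores in both dark and pale mud.

If the HPLC falls through, dilute the extracts and use standard additions in the fluorimeter, with time-gated detection if available. Agreement between two dilutions is a good check. Phosphate suppresses the signal, which a little aluminium chloride can relieve.

Divide recovery-corrected DPA per gram of dry sediment by about 2 × 10⁻¹⁶ mol per spore. Content varies severalfold between species, so report the measured DPA alongside the spore equivalents. Run the slices in random order so that drift can't masquerade as a depth trend.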